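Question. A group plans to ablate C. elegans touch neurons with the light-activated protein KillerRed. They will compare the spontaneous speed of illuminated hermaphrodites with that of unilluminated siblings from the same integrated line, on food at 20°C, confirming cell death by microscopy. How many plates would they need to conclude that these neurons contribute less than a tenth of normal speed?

Model answer. The only baseline is itself an engineered animal. A control that shifts in the treatment's direction shrinks the measured effect, and replication merely makes that underestimate more precise. In flies, for example, the inactivated construct used as a control for blocking synaptic release can itself slightly alter neuronal branching, possibly through residual activity.

If unilluminated KillerRed slows these worms, the group could confidently report a negligible contribution from neurons that matter. No plate number is therefore sufficient as the design stands.

Another photosensitiser, miniSOG, can impair crawling in the dark when expressed in these cells. The reason is unknown and findings vary between labs, so KillerRed warrants checking. They should first track carriers and background-matched noncarriers, lit and unlit, as undisturbed hermaphrodites on food, with a mec-4 mutant to show that slowing is detectable. If dark carriers are slow, they should try another line. If those match noncarriers and light alone is harmless, they can use the variance between plates to size the experiment.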